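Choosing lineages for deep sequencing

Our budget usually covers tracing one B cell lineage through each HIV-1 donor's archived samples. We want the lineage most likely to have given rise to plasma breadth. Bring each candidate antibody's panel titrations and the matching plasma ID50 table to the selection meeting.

1. Inspect plateaus before ranking. The right lineage's antibody may level off below 50%, so IC50 coverage would demote it.

2. If several curves do, score every virus at absolute IC20 = m × [20/(T − 20)]^(1/h), using fitted midpoint m, slope h and plateau T. Viruses not reproducibly reaching 20% count as resistant.

3. Confirm that irrelevant antibodies remain negative and weak ones narrow, because this threshold is provisional.

4. Favor the candidate whose sensitive viruses overlap the plasma's and whose IC20 ranks run opposite to ID50, since that supports shared specificity.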